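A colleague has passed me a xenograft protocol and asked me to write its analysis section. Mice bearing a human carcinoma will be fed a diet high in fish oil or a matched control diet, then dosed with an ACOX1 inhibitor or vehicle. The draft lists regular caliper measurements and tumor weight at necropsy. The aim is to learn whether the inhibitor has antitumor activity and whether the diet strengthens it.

What would success look like in these animals? There would be fewer living cancer cells, but the lump might be no smaller. On fish oil, this kind of inhibitor can apparently leave fluid and necrosis, and perhaps extra stroma, where cancer used to be. Both measurements in the draft count all of that as tumor. Worse, the error could differ by diet and erase the very interaction we are looking for.

So I will name histological viable burden as the primary endpoint from the outset. Calipers will still serve for randomization, growth curves and welfare limits.

At necropsy, I need equal treatment time across arms, whatever the curves show. We will photograph each tumor, take its intact weight, bisect it, let it drain under the same conditions and take a second weight. Subtraction gives the fluid.

Next I need complete cross-sections, carefully fixed and embedded in paraffin, from no fewer than three evenly spaced levels. Pan-keratin will mark carcinoma, vimentin without keratin will mark stroma, a nuclear stain will show intact cells, and adjacent H&E will locate necrosis.

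The scoring rule deserves the firmest wording. We scan the whole section, since picking attractive fields would skip the places where the drug worked. A cell counts only when it is keratin-positive, has an intact nucleus and lies outside necrosis. Keratin alone would let debris through. Skin is excluded, stroma is tallied separately, scorers are blind and thresholds stay fixed.

For each mouse, I will divide viable cancer area by total tissue area, leaving necrosis and stroma in and taking tears and drained spaces out. That fraction times drained weight is the burden, and all three numbers get reported. On the log scale, I will contrast drug with vehicle within diets and test diet by drug.

Finally, I want manual annotations in every arm to verify the software, and a record of lost tissue by group, because the crumbliest tumors may be the strongest responders. The evidence behind this concern is modest, so wherever size and burden part ways, I will check whether composition explains it.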